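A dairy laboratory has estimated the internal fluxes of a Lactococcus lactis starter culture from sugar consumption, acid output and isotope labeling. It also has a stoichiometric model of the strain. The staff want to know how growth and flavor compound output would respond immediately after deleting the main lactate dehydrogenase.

Measurements fix how fast compounds are made, and each reaction contributes its coefficient times its flux, Sₘᵢvᵢ. Doubling an equation's coefficients thus halves its flux. Summed flux changes, absolute or squared as in MOMA, inherit this arbitrary choice, which can even flip predicted survival.

The product stays constant, so compare products. With reversible reactions split into nonnegative directions, each internal metabolite's turnover is tₘ = Σᵢ max(Sₘᵢ, 0)vᵢ. Block the deleted reaction and minimize Σₘ|tₘ(mutant) − tₘ(parent)| at steady state within the bounds. Equivalent equations now give the same optimum.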